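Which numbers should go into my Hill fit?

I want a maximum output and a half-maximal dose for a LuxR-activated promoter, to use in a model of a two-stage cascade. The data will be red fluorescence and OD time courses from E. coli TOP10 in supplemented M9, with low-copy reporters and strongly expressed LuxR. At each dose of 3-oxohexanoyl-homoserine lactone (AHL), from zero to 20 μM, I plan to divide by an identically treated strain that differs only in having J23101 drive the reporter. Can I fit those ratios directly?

Each ratio comes from two cultures, and it can rise because the test promoter speeds up or because the reference slows down. In your design both will happen. LuxR together with AHL represses J23101, removing about three quarters of its output at 20 μM and less between 10 nM and 1 μM. Only certain promoters are repressed, so dividing does not cancel it.

Your top point would be four to five times too high, and the lower points would be inflated by smaller factors. That changes the curve's shape, so the fit would exaggerate the maximum and could misplace the half-maximal dose. Your model would then predict more input to the second stage than the first can supply.

Build the curve this way instead.

1. Give the test and reference the same backbone, reporter, ribosome binding site and promoter-reporter junction.
2. If the LuxR cassette is on the reporter plasmid, compare both constructs, uninduced, with and without it. Expect little difference at low copy. Try keeping it in both, which cancels its effect if both outputs fall proportionally.
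3. Give the test strain the AHL series, and give the reference only the equivalent solvent. You need no pilot experiment to justify this.
4. Subtract background from the fluorescence F and the OD. For each well, calculate S = (dF/dt)/OD and average it over exponential growth.
5. Calculate Relative Promoter Units as RPU = S(test at each dose)/S(solvent-only reference), with the same denominator throughout.
6. Fit RPU = b + (m − b)A^n/(K^n + A^n), where A is the AHL concentration, b is basal output, m is maximum output, K is the half-maximal dose and n is the Hill coefficient.

Step 3 makes by far the biggest difference. Use the parameters from this fit in your cascade model, and report that the reference carried LuxR but received no AHL.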